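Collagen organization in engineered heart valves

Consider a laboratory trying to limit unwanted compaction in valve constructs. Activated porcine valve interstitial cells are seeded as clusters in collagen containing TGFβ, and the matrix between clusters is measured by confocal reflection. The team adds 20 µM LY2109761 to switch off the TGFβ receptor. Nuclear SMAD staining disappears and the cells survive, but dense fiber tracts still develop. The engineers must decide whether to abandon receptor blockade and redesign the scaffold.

The concentration is the important detail, because 20 µM is about ten times the dose that suppresses remodeling in human dermal fibroblasts. In those cells, the response to LY2109761 is U-shaped. Remodeling falls near 2 µM and returns at 20 µM, where the compound stimulates it through MEK–ERK even without added TGFβ. SMAD remains silent and cells remain viable at both doses, so these checks cannot select a working concentration. The drug must be titrated against remodeling itself.

First, establish the assay window with and without TGFβ. Keep cluster spacing constant, for example at 900 µm, and average reflection through the stack in a fixed, cell-free region at 72 hours.

Second, prepare inhibitor at 0.25, 0.74, 2.2, 6.7 and 20 µM, applying it 90 minutes ahead of TGFβ. All constructs receive the same DMSO concentration, at most 0.2%. Simply halving the original dose is unreliable, because the turning point is poorly defined.

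Third, prepare matching constructs with inhibitor but no TGFβ. Signal above vehicle in these controls is the direct evidence that the drug promotes remodeling.

Fourth, calculate fractional inhibition as (T − D)/(T − C), with T denoting TGFβ alone, D the combination, and C vehicle. Examine the individual values, because a monotonic fit smooths away any reversal.

Fifth, assay phospho-ERK against total ERK, together with SMAD activity and death. The working dose is the lowest that silences SMAD and limits remodeling without activating ERK or killing cells.

Finally, test any high-dose remodeling with a nontoxic concentration of a MEK inhibitor such as PD0325901. This cannot replace the earlier controls, since MEK or ROCK inhibition also blocks the response to TGFβ.

These concentrations rest on sparse evidence from skin cells and must be established afresh for valve cells. The presumed off-target action is unidentified, MEK activity has not been shown to be sufficient, and relevance after implantation is unknown. The scaffold decision should wait for the titration.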